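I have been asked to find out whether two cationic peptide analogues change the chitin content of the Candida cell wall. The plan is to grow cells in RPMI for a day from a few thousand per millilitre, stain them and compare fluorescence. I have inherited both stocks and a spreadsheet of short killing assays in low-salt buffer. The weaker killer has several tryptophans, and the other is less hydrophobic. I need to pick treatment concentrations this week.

Wall remodelling needs growing cells. If I arrest one culture and barely touch the other, I will mistake a dosing difference for a difference between peptides.

My instinct is to raise both doses for the salt, but I have no reason to think they pay the same penalty. The tryptophan-rich one may tolerate salt. With so few cells and a whole day of exposure, it could stop growth right at its spreadsheet value. The better buffer killer might need something like thirty times its own.

So I will check killing in saline, then run XTT on twofold dilutions from 0.4 to 100 μM under my exact culture conditions. Each peptide gets a quarter to half of its own 90% inhibitory concentration. If there is no time, I will try a quarter to half of the buffer value for the likely tolerant one, and 8 to 15 times for the other.

Those are extrapolations from scant evidence. I will keep a dilution plate alongside and stain only cultures with substantial but reduced growth and mostly intact membranes.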